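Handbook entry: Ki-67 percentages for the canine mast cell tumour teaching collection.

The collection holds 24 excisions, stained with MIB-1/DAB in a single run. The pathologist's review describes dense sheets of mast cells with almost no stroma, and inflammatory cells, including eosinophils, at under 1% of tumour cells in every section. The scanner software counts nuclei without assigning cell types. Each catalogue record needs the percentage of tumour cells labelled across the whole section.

A hurried count over the entire scan would wrongly include dividing epidermal and follicular cells. Once the tumour is outlined, ordinary percent positive is suitable for this collection.

1. Read the pathology review. In inflamed tumours, faint nonspecific staining of granulocytes can raise automated scores, which is a reason to report only strongly stained nuclei per mm². Here inflammatory cells are below 1% and stroma is minimal, so that source of error is absent.
2. Trace each tumour, leaving out epidermis, adnexa, large vessels and any ulcerated surface, so that the nuclei counted are essentially all neoplastic.
3. Set one positivity threshold above background and apply it throughout, since the slides share a staining run. Accept pale nuclear labelling as well as dark, because discarding it would lose proliferating tumour cells.
4. Calculate 100 × positive nuclei ÷ all nuclei, which gives the figure the catalogue requires.
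5. Count a few fields by eye against the overlay to catch merged or missed nuclei.
6. Label the value as a whole-section percentage, because cutoffs devised for manual hotspots do not apply to it.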